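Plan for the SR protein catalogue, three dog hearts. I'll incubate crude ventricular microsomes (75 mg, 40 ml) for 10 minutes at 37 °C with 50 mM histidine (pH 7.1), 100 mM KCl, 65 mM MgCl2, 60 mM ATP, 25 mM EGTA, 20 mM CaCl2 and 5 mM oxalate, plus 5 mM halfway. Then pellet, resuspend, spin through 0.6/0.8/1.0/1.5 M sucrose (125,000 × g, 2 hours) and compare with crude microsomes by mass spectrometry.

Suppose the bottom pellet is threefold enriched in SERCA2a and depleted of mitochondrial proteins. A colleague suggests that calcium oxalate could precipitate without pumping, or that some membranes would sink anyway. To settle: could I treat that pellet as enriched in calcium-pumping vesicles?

A sealed SR vesicle entering this mixture meets abundant MgATP and calcium buffered by EGTA to roughly a micromolar, enough to drive SERCA. Oxalate follows the pumped calcium inward and crystallises, making the vesicle progressively denser. Its fuel should last: even at a rough 1–2 µmol per minute per milligram, the microsomes would consume 0.75–1.5 mmol of the 2.4 mmol of ATP. Pumping stops during pelleting and the gradient, but the poorly soluble deposit should largely persist inside cold, intact vesicles.

Precipitation without pumping would require substantial supersaturation outside. The 20 mM total calcium looks alarming, but nearly all is chelated, and magnesium complexes some of the oxalate. The bath therefore stays around or below saturation, while the lumen greatly exceeds it. Stray crystals would also have to carry down SERCA-rich membranes selectively to explain the result, which is unlikely.

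An unloaded vesicle, meanwhile, generally stops at or above 1.5 M sucrose, whose density is about 1.19 g/ml. Some mitochondrial fragments or protein aggregates could pass through, but mitochondrial depletion argues against the main dense contaminant, and indiscriminate sedimentation would not enrich SERCA2a threefold.

The pellet can therefore be treated as enriched in calcium-pumping SR vesicles. A parallel thapsigargin incubation would measure the small pump-independent background, but that conclusion does not hinge on it. Enrichment is not purity, so individual catalogue proteins should be judged by their own enrichment over crude microsomes.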